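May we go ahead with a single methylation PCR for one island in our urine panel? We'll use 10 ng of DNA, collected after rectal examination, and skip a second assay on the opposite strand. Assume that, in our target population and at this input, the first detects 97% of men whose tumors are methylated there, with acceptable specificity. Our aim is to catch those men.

Omitting a second look at scarce material often sacrifices detections. In urine, two assays on one island commonly find different men, probably because each receives different rare fragments. Their combined yield, including false positives, is then best forecast from modestly discounted independence.

But the second assay needs missed patients to recover, and yours leaves only 3% of the men you're seeking. Even a perfect partner could add no more than that.

Go ahead as planned. Run the one assay on every sample with your normal controls, enter its signal once in the panel score, and keep the remaining DNA for the other markers.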